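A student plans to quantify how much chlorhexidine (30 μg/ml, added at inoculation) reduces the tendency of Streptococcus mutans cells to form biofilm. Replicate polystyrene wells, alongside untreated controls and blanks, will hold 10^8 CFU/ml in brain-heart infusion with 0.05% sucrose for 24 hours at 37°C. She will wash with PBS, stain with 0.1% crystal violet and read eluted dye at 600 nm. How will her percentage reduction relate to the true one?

I'll imagine that her blanks are clean, her untreated wells stain well and her treated wells are nearly colourless, yet her conclusion is wrong. Which step could hide that? The wash discards the unattached cells without revealing whether they were alive or had grown. Crystal violet then gives the same low reading for cells that declined to form biofilm and cells that were killed first.

How likely is that here? Chlorhexidine typically inhibits S. mutans at roughly 1 μg/ml, so her dose is tens of times higher and present from the start. A dense inoculum and broth components will bind some drug, but they would have to remove well over 90% to allow normal growth, which I doubt. Some dead cells may stick and stain, but they won't build a normal biofilm.

I therefore expect a reduction approaching 100%, mostly from killing and growth arrest. That will overstate any reduction in the cells' tendency to form biofilm, which could even be zero. Dividing by growth won't rescue wells with almost none. I would test a dilution series extending well below the MIC, measure growth curves and total viable counts, and compare biofilm only at concentrations that leave both essentially unchanged.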